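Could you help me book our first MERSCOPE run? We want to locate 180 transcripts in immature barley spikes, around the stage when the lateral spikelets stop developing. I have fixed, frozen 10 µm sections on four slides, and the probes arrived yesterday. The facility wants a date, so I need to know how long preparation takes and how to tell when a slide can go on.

Time the clearing and judge readiness by fluorescence. Cell walls probably survive digestion, so waiting for transparency could waste usable slides. Before hybridization, photograph DAPI-channel autofluorescence, photobleach for 3–8 hours, and photograph again at identical settings. After embedding, digest with proteinase K for one day at 47 °C, then hold without enzyme at 37 °C. Book one to four days into that hold. That morning, bleach 3 more hours if background is high, stain, and load if background has fallen and nuclei are distinct. These timings come from wheat, so pilot one slide.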